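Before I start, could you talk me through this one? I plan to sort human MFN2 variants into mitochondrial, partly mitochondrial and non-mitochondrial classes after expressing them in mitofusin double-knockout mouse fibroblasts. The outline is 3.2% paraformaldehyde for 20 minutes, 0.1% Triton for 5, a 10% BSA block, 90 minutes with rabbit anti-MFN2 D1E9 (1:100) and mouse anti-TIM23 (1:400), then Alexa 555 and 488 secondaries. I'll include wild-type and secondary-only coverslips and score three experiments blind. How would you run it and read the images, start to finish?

The classification depends on each step leaving MFN2 in place and visible. Paraformaldehyde crosslinks both soluble and membrane proteins, and twenty minutes should retain either. Triton removes lipid and could wash out poorly fixed cytosolic MFN2, but it would have to remove most of that pool to change a class, which is unlikely at 0.1% for five minutes after fixation. It also gives access to inner-membrane TIM23. BSA, PBS washes, glass and mountant should not relocate fixed protein, provided the coverslips stay wet. Cultured fibroblasts make no immunoglobulin to attract the anti-mouse secondary, and Alexa 488 and 555 separate well with sequential acquisition.

D1E9 could conceivably bind another mitochondrial protein, making every variant look targeted, and secondary-only coverslips would not reveal this. However, that signal would have to rival expressed MFN2. The antibody is monoclonal, and the most plausible cross-reactant, MFN1, is absent along with endogenous MFN2. Non-expressing knockout cells given both primaries will confirm the background. A variant that alters the epitope could instead stain weakly, so signal-free cells should be recorded as undetected, never as non-mitochondrial.

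The protocol should work as written. Grow subconfluent cells, including a parental knockout coverslip, fix with warm paraformaldehyde, wash, permeabilise and block for about 30 to 60 minutes. Apply the primaries for 90 minutes, wash, add cross-adsorbed secondaries for about an hour in darkness, then wash and mount. Collect confocal images at fixed, unsaturated settings and score cells clearly above knockout background, comparing similar expression levels. Call MFN2 mitochondrial when it overlies or rims TIM23 structures as wild type does, partly mitochondrial when that enrichment accompanies clear signal elsewhere, and non-mitochondrial when staining is diffuse or reticular without enrichment. Judge location independently of shape, because a correctly targeted but fusion-dead variant will decorate fragmented mitochondria.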